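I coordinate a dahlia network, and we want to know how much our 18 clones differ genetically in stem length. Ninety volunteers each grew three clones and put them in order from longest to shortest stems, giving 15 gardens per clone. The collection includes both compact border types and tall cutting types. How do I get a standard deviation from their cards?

Start by listing clones that came first or last almost everywhere. Ranks reveal distance only when a shorter clone occasionally beats a taller one, which your extremes may never do. Their estimates become so uncertain that a weighted analysis nearly ignores them, making the collection look too uniform.

Estimate clone means with a Thurstonian model, fixing the normal error variance at one and one mean at zero. Invert the observed information matrix, derive quasi-variances q (each clone's own uncertainty), and plot them against the means. A gentle U is expected, whereas soaring ends warn of underestimation. Then fit the means by REML with an intercept, random clone effects and weights 1/q, and take the square root of the clone variance.

Fifteen gardens is probably too few. Aim for about 30 per clone if genetic SD is under twice the residual SD, and possibly over 100 otherwise. Those figures come from simulations of one setup, so simulate yours with larger spreads than you estimate. Deleting extreme clones also narrows the spread, so recruit more growers or publish just the order.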